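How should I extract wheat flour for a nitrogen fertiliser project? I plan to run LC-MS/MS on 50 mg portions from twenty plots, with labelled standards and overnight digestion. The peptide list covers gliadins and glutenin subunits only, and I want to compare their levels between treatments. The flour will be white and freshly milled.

You will be judging flour from an extract, which misleads when the target goes preferentially into something you throw away. That may be why hot propanol with acetone precipitation can recover less of the salt-soluble amylase/trypsin inhibitors, notably 0.19 and 0.53, than ammonium bicarbonate does, even with a high protein yield. Findings vary, so people measuring those inhibitors should compare both methods.

Your list, though, is entirely gluten. Gliadins dissolve in aqueous alcohol, and glutenin subunits join them once their disulfide bonds are reduced. Missing inhibitors cost you nothing. Use the customary hot 50% propanol with Tris and DTT, precipitate with acetone and digest, treating every plot alike.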